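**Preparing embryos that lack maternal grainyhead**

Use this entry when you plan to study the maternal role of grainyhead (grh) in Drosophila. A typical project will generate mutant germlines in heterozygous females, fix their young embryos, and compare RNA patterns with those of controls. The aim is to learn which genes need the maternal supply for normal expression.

1. **Plan around FRT42D GFP.** The usual 2R FRT ovoD chromosome yields no clone-bearing mothers, because it is zygotically lethal with grh.
2. **Verify this before constructing stocks.** Cross balanced ovoD males to balanced females for two independent grh alleles and a wild-type FRT control, omitting heat shock. Among roughly 100 adults each, a third should be balancer-free if viable. Finding that class only in the control demonstrates incompatibility.
3. **Induce FLP clones in FRT42D grh/FRT42D GFP females.** Choose maternally expressed GFP so that it marks eggs from nonmutant germlines.
4. **Use GFP-free fathers.** This keeps all fluorescence maternal. Heterozygous grh males also make half the clone-derived embryos zygotically null.
5. **Hand-sort before fixing, and multiplex probes.** Only the few GFP-negative embryos derive from mutant clones.
6. **Never infer a null from absent ftz-lacZ stripes alone.** Balancer carriers apparently seldom stain when maternal grh is missing. Stain stage-matched GFP-positive and GFP-negative siblings in the same session. Unless stripes appear in about half of each, enter the zygotic genotype as unknown.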